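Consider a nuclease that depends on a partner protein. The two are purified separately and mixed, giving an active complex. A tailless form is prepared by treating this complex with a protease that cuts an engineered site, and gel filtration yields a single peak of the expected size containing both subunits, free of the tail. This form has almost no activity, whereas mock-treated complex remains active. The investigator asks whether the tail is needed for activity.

The straightforward reading is correct: the tail is needed under these assay conditions.

An inactive truncation is ambiguous when it has been synthesized and purified without its partner. It may then have missed protection against aggregation, and only co-expression will show whether it could have worked. Here, however, the tail was removed from a complex that was already assembled and active. The shortened nuclease was never without its partner, and it remains in a soluble, unaggregated complex. There is no reason to remake it by co-expression.

Complete the analysis in the ordinary way. Confirm by mass spectrometry that the protease cut only at the intended site. Assay cleaved and mock-treated complexes at equal nuclease concentration, adding free partner to ensure that dilution has not separated the subunits. Subtract the partner-only background, and report the initial rate of the cleaved complex as a fraction of the mock-treated rate. Substrate titrations and binding measurements can then help to show whether the tail contributes to holding the substrate or to turnover.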